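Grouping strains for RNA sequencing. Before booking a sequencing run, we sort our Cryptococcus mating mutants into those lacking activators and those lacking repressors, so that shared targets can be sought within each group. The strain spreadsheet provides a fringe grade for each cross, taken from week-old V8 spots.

1. Set those grades aside, because losing a repressor can bring filaments by about 8 hours but a meager fringe later.
2. Spread dilute, count-matched crosses on thin V8 agar slides to expose separated interior cells.
3. Score interior filaments per cell near 8 hours, before wild type gets going, and at 18 and 44 hours.
4. Group earlier, more filamentous mutants as lacking repressors. Later, less filamentous ones probably lack activators.
5. Compare with fresh spots yourself, since the evidence involves one regulator and other labs' findings vary.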